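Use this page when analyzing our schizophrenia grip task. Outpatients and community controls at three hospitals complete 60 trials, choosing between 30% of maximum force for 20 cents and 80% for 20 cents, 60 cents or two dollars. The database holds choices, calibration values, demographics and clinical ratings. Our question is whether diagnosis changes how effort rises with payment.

Register these steps and the primary analysis beforehand.

1. Inspect individual choice curves, tagging always-hard and always-easy participants separately. Always-hard responding can be some three times as common in patients, suggesting extra effort at 20 cents while obscuring a deficit at two dollars.
2. Give the counts by diagnosis, with Fisher's exact test. Some labs find no imbalance, so ours must be measured.
3. Fit a mixed logistic regression both including and excluding tagged participants, because normal random effects may not accommodate them. Enter diagnosis, payment, their interaction, age, sex, hospital, and participant intercepts and slopes.
4. Show each fit's contrasts and confidence intervals at every payment and for two dollars minus 20 cents, since the two ends can tell different stories.
5. Compare tagged and untagged people on symptoms and calibrated force, controlling for diagnosis. Constant hard choices need not mean high motivation.
6. Repeat symptom correlations in both samples to see whether the subgroup drives them.
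7. When conclusions differ, describe both the rate of inflexibility and the differences among flexible participants. Exclusion depends on the outcome, so the trimmed result cannot stand alone.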